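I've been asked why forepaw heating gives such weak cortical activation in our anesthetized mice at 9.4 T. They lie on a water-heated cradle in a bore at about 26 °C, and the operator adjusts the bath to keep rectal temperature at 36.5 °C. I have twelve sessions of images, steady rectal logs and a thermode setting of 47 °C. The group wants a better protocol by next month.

The natural first move is to turn up the thermode. But the belly may already be receiving noxious heat. Contact temperature exceeds core by roughly (heat loss − metabolic heat) / (contact area × conductance per unit area), so cool air and a small contact patch force it upward. A conventional cradle can reach 44–47 °C underneath while the back stays near 35 °C. That might suppress paw responses through diffuse noxious inhibitory control.

I'll calibrate thin fiber-optic probes inside the magnet, then reproduce our cradle, coil and bath settings. Once rectal temperature settles, I'll measure the interface over the pipes, at mid-trunk and at the front, plus back, scalp and air. I'll keep the sites separate, since averaging hides hot spots.

If any contact exceeds about 39 °C, I'll move to a grid in a chamber with separately heated floor and shell and air near 36 °C. Rectal, back and belly readings should stay within about 0.5 °C of target.

Stronger activation is unproven, so I'll compare both setups at the same measured paw temperature.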